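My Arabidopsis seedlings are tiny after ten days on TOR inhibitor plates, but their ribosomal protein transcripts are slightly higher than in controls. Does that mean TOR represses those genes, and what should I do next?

No, not on this evidence. TOR generally promotes ribosomal protein gene expression in Arabidopsis, and inhibiting it usually lowers these transcripts within hours. After ten days you are comparing very different plants, so my best bet is an indirect effect.

- Developmental stage is the likeliest cause. Stunted seedlings have proportionally less expanded, mature tissue, where these transcripts are scarce. Compare them with younger controls of the same size, or sample the same tissue.
- Normalisation could also explain it. TOR inhibition reduces rRNA, so equal total RNA inputs can inflate apparent mRNA levels, and reference genes can shift too. Check several references, such as PP2AA3, UBC21 and SAND, and record RNA yield per seedling.
- Adaptation or fading drug activity could allow a late rebound, and small size doesn't prove that TOR is still inhibited. Transferring seedlings to fresh inhibitor for a few hours will show whether the transcripts still respond, though fresh drug may not overcome adaptation.

The most useful next experiment is a short time course. Grow seedlings without drug for about seven days, let them settle overnight in liquid half-strength MS, then add 1 to 2 µM AZD8055 or matched DMSO. Harvest at 0, 2, 6 and 24 hours, with three or four independent pools per condition. Keep sucrose constant and collect controls at every time point, since both sugar and time of day affect these genes.

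Measure four or five ribosomal protein transcripts, plus a starvation marker such as ASN1, which should rise. Confirm inhibition by blotting for phosphorylated S6K or RPS6 against the total protein. Include ten-day seedlings and their controls to see whether inhibition lasts on your plates. Even if it does, the transcripts could have rebounded, so judge the direction from the earliest samples with clearly reduced phosphorylation.

An early fall would mean that TOR promotes their expression and your ten-day result is secondary. If they rise early despite confirmed inhibition, repeat with Torin 2 or an inducible TOR RNAi line before claiming repression. If they barely move, try polysome profiling, because TOR also controls their translation.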